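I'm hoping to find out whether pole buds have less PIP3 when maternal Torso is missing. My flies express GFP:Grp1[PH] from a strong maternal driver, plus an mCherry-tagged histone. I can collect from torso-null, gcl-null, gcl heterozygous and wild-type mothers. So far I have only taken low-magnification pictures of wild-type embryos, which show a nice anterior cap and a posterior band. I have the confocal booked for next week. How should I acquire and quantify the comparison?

Your images arise as a soluble probe partitions between cytoplasm and membranes, so brightness reflects probe abundance and membrane area as well as PIP3. With strong expression, the poles can stay bright without Torso, and the pattern may widen. Binding to other phosphoinositides is a possible but untested cause. Whole-embryo measurements could therefore mask or invert a real decrease, so work at the level of single buds.

1. Glue embryos with the posterior against the coverslip. With a 60× oil objective, acquire the first 20 µm in 1 µm slices every 30 seconds.
2. Register every movie to cycle 10 metaphase using the histone, retaining the 300 seconds beforehand.
3. Make three-dimensional masks of each bud and nucleus.
4. Erode the bud mask and remove the nucleus to obtain cytoplasm. Subtract the eroded mask from a dilated one to obtain membrane, with radii that span the visible rim. Retain membrane pixels exceeding 105% of the perinuclear cytoplasmic mean.
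5. Using raw values, divide the membrane mean by the cytoplasm mean. Average over buds to give one number per embryo per frame.
6. Display the entire time course, but decide now to run your Mann–Whitney test on embryos at metaphase. Germ cell-less already removes much of the Torso from normal buds, and the genotypes can look alike only 150 seconds sooner.

Take true wild type as your baseline, because gcl heterozygotes have raised ratios even though their germ cell counts are normal. The gcl nulls provide a high control. Repeat the analysis with a PIP2 sensor or general membrane label, where a parallel shift would point to geometry. Try other cutoffs too, since keeping only bright pixels inflates weak ratios and can shrink differences.

Report the ratios as relative values. This approach rests on one sensor and few embryos, so check the pattern and timing with a weaker driver or another probe.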